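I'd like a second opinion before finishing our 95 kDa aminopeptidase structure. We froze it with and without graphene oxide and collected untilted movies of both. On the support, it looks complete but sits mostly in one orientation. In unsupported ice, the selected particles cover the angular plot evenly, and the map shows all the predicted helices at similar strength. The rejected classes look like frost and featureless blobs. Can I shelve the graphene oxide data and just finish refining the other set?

Yes, go ahead with the unsupported data. Rejected particles deserve a dedicated search when a protein looks truncated in unsupported ice yet whole, with limited views, on graphene oxide. In that situation, abundant partial molecules can obscure intact ones, and removing their classes before a finer 2D classification may reveal the missing orientations.

Your unsupported map already contains every predicted helix, and its particles cover the angles evenly. The main population is therefore the intact one, and you have no missing views to recover.

Remove duplicate picks and run your normal refinement with independent half-sets. Try per-particle motion correction and contrast transfer function refinement, keeping each if it helps. Then confirm that directional resolution is even, inspect local resolution, and build and validate the model as usual.

Leave the frost and blobs out. Adding the graphene oxide particles would mainly pile up a view you already have, and tilting would spend signal on coverage you don't need. Keep the supported dataset as an independent check on the overall shape.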